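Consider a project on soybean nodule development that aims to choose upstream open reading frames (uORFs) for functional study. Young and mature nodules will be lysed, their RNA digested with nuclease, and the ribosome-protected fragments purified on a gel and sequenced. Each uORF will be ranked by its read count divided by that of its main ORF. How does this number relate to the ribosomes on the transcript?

A hasty ranking could place some uORFs too low. Arabidopsis and maize ribosomes leave short footprints, sometimes enriched near starts, that a 27–36 nt cut loses. Soybean may behave similarly.

Let U and M be total uORF and main-ORF footprints, and u and m the fractions retained. Then:

Observed ratio = (U/M) × (u/m).

Short uORFs lie wholly near a start, so u is probably below m, if only slightly. Short footprints are usually scarce, but laboratories' results vary. Therefore, collect 20–38 nt and estimate u/m across replicates by dividing the 27–36 nt ratio by the all-footprint ratio. Keep the wide cut if your shortlist consistently changes.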